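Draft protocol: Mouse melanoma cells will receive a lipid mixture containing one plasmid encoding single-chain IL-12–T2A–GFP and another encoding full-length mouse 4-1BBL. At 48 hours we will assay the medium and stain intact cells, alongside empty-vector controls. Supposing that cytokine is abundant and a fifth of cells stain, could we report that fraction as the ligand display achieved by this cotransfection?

Comments: Strong secretion with mostly unstained cells, in a design containing 2A, recalls a problem with linked products. A type II protein translated behind a secreted one can be lost from the surface, possibly because the ribosome is already engaged in export. Placed after IL-12 and T2A, 4-1BBL barely appears, which is why it should lead when the two are joined.

The effect needs a shared reading frame, though. Your T2A leads into GFP, and the ligand starts afresh on its own transcript from another plasmid. The ordinary reading holds, and nothing needs rearranging.

1. Transfect and harvest as drafted.
2. Set the positive gate on the empty-vector cells.
3. Report the stained fraction as ligand display, and the cytokine concentration beside it.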